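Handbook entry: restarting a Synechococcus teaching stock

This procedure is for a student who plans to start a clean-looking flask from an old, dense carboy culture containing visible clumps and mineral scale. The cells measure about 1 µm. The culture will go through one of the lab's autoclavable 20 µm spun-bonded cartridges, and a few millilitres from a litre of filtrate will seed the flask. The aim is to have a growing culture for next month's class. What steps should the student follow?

Only a few millilitres out of a litre are needed, so cell yield does not govern the choice of filter. A 20 µm cartridge loses a third to a half of Synechococcus cells. For harvests or quantitative samples, that is reason to start with 35 µm pleated polypropylene and count recovery against a membrane. For seeding a flask, half of a dense culture is ample.

1. Autoclave the cartridge, tubing and receiver, because contaminants would grow along with the new stock.
2. Rinse the assembly with sterile medium to wash out loose fibres.
3. Pump the culture slowly, leaving the sediment behind to delay clogging.
4. Discard the first runnings, which are mostly rinse, and collect the coloured filtrate.
5. Add 5 mL to 100 mL of fresh medium. An exact cell number is unnecessary, since even a halved inoculum puts growth back by only about one doubling.
6. Incubate as usual, and keep the carboy until the flask colours up so that you have a reserve.

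Use the stocked 20 µm cartridge for this job, with no recovery count.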